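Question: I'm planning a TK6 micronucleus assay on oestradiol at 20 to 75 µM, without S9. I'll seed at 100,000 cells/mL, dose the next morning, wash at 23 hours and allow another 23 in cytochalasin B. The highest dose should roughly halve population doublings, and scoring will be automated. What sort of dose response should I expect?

Best answer: Notice that you're giving slowed cells a treatment window sized for healthy ones. When an effect takes longer to emerge than the test allows, groups that really differ look alike. Glioma researchers meet this when they put sphere cultures into serum: cells with and without a stemness gene both flatten, and only weeks later do those with the gene regrow spheres.

Your washout is the equivalent of stopping while both cultures are flat. Expect little or no dose response, which you could mistake for inactivity. Probably too few cells get through mitosis while the oestradiol is there.

Although your experiment lasts 46 hours, recovery doesn't count as exposure, and one day of oestradiol can be negative even at toxic doses. Add flasks treated for 48 hours, then washed and given 23 hours in 4.5 µg/mL cytochalasin B. Limited evidence suggests an increase from around 40 µM. Include time-matched controls, kept below a million cells/mL, and score this arm before calling anything negative.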